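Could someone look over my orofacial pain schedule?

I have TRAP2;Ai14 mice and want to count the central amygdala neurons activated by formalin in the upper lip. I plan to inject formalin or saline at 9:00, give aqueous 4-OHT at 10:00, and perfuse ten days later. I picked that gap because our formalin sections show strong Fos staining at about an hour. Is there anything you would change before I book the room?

Your counts would mix formalin neurons with neurons responding to being held and pricked. CreER from that procedure is still around at 10:00, which inflates saline labeling and puts indistinguishable contaminants in the formalin group.

**Give the 4-OHT at 14:00.** Expect saline labeling to remain raised with a two-hour gap but sit near baseline with five, when formalin is still driving the amygdala.

Use 50 mg/kg intraperitoneally, made fresh at 5 mg/mL in saline with 5% DMSO and 5% Tween-80. Habituate for five days and skip general anesthesia, which activates this nucleus.

Five hours isn't a proven optimum, and the contamination at one hour is inferred. Check by running both treatments at two and five hours, plus mice given just 4-OHT. Keep whichever gap brings saline near those mice while preserving formalin labeling.

Score sides and subdivisions separately, watching the right capsular division. Divide by each mouse's primary visual cortex density, if treatment doesn't alter it, and compare mice as replicates. Dose earlier if you specifically want neurons confined to acute pain.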